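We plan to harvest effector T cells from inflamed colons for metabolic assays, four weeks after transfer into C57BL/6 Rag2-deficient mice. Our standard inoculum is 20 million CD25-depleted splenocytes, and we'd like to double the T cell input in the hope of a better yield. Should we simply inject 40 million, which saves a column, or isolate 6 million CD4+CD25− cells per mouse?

Your options deliver about the same number of CD4 cells, but in different company. A population that behaves predictably when scaled up alone may do something new when scaled up with its partners, because some interactions take hold only above an absolute cell number.

In whole spleen, the partners are B cells and the Foxp3+ cells that lack CD25 and survive depletion. With about 3 million conventional CD4 cells, they fail to protect. With about 6 million, they allow regulatory T cells to be rebuilt, partly by conversion. Saving a column could therefore cost you the infiltrate that you want to harvest.

Isolate the CD4 cells. Doubling whole depleted splenocytes can prevent colitis, whereas purified CD4 cells, lacking B cells, still cause it at 6–10 million. Stain for CD19 to check the purification, and run a few mice beside your standard dose. Compare histology and cell recovery on day 28, since a larger input doesn't guarantee a larger yield.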